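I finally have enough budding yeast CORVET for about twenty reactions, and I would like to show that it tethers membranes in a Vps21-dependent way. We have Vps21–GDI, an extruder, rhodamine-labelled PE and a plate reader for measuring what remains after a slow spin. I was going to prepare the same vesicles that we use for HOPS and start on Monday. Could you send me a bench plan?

Reusing a HOPS formulation is common, but its 1–2 mol% PI3P can make healthy CORVET seem dead. Allow five to ten times as much, subtracting the difference from PC.

Your mixture should be 10 mol% long-chain PI3P, 18% soy PI, 8% ergosterol, 1% diacylglycerol and 1% rhodamine-PE, completed with four dilinoleoyl lipids: 37.6% PC, 18% PE, 4.4% PS and 2% PA. Resist trimming it to PC/PE or using palmitoyl-oleoyl stocks, as neither works even at this PI3P level.

Extrude to 100 nm and add Vps21–GDI at one Rab per 1,000 lipids. Give it 30 minutes at 30 °C in 1 mM GTP and 20 mM EDTA, followed by 25 mM magnesium chloride. Combine 0.17 mM lipid with 100 nM CORVET for 10 minutes at 27 °C, then spin for 5 minutes at 2,500 × g. Report 1 − (supernatant signal / pre-spin signal) beside buffer-only and Rab-free controls.

The exact PI3P requirement is poorly mapped, so spend any spare reactions on a titration that reaches at least 10 mol%.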